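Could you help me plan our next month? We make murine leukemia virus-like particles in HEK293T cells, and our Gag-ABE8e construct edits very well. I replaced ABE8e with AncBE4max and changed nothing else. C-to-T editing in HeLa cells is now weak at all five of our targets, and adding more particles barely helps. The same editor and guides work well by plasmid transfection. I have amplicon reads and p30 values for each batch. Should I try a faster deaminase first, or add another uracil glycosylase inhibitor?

Calling this an enzyme or repair problem now could understate your editor severalfold. In your construct, Gag and AncBE4max are translated as one protein, so the native viral Gag coding sequence can limit how much editor gets made and packaged. Your transfection control never tested that. ABE8e is fast enough that it may succeed despite poor loading. Even the plateau is ambiguous, because helper Gag-Pol forms particles without cargo, and underloaded particles could saturate uptake.

I would test supply first.

1. Order the fusion's Gag segment with human-optimized codons and identical amino acids. This is the change that matters most.
2. Keep the export signals, protease cleavage site, localization signals, tag and editor sequence. Leave the helper plasmid alone.
3. Make old and new particles side by side. Per 75 cm² flask, start with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
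4. Run Cas9 and p30 ELISAs. Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles and each holds 1,800 copies. The editor-to-p30 ratio tells you whether you improved loading or just made more particles.
5. Run both dose curves, then compare versions at one matched dose across your five targets, pairing results by site.

Packaged editor may roughly double. Editing can improve severalfold at the most responsive sites, but plan on less at most of them.

If cargo and editing both rise, supply was limiting. If cargo stays flat, check fusion expression and titrate the fusion-to-helper ratio. If only cargo rises, turn to guide loading, cargo release, uracil repair and the deaminase.

The evidence for recoding is narrow, and it does not rank this change against either of your ideas. Your parallel batches will show whether it helps in HeLa cells. Report whatever efficiency you obtain as belonging to that formulation.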